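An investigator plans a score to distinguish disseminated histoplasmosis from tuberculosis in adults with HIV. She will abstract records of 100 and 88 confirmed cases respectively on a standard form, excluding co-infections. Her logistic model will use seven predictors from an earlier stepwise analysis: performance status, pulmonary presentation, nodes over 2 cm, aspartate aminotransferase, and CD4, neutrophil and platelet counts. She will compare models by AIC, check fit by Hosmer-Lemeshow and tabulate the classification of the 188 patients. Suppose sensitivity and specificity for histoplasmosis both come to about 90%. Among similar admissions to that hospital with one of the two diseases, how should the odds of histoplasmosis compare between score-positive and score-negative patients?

Let's follow the patients from admission to the table. We first lose co-infections and unconfirmed cases. Confirmed cases may be more clear-cut, but we are asking about similar patients with one disease at the same hospital, so that mainly limits wider use.

Next we turn records into seven predictors, fit coefficients and classify the same people. Could we be fitting noise? We have 88 patients in the smaller group, about 12 per predictor, and clinically plausible variables. Such a model cannot manufacture 90% accuracy from chance. We expect optimism of roughly a few percentage points, somewhat more if the earlier selection used these patients. AIC and Hosmer-Lemeshow won't measure that, but bootstrapping would.

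Now we fill in the table. Score-positive patients include about 90 with histoplasmosis and 9 with tuberculosis, giving odds of 10 to 1. Score-negative patients include about 10 and 79, giving odds of 1 to 8. The ratio is about 80.

So we expect far higher odds of histoplasmosis in score-positive admissions: about 80-fold as measured, and probably a few tens-fold in new patients. Sensitivity and specificity of 85–88% would still give roughly 30- to 55-fold.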